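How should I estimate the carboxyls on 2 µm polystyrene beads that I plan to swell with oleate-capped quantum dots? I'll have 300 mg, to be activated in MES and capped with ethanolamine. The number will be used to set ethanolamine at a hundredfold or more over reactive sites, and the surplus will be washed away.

The easy measurement would count all acid groups, of which only some react, and an inclusive count runs high for any subset. Your dots will probably enlarge the error. They sit at the surface, apparently blocking sites while adding acid of their own, and coupling can fall threefold as titration rises. Anyone quoting a capacity would need a cleavable reporter on the loaded beads.

You need only a guaranteed minimum excess, though. A hundred times an overestimate is more than a hundred times the true number, and the leftovers wash out. Run a conductometric titration on a known mass, scale to your batch, and add at least a hundred equivalents of ethanolamine.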